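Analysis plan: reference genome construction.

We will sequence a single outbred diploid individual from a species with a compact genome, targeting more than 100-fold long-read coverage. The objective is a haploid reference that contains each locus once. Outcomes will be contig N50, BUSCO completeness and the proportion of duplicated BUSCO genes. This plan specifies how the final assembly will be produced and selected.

A Flye draft will be purged once with purge_dups and accepted if duplication and contiguity are satisfactory. Because deleting contigs cannot rebuild the remainder, persistent haplotigs (redundant allelic contigs) will trigger this cycle:

1. Flag haplotigs, revisiting depth thresholds every round.
2. Assign reads uniquely across all contigs, including haplotigs, using LAST and last-split.
3. Exclude haplotig reads and assemble anew.
4. Archive the assembly and repeat until no flags remain.

In Flye assemblies of approximately 60 Mb tunicate genomes from deep Nanopore data, this eliminates flagged haplotigs and generally raises contiguity at first. Its merit relative to re-purging and joining is unestablished, and preservation of real sequence will not be assumed in other taxa.

Any round with undiminished completeness may be selected, according to its balance of N50 and BUSCO duplication. It must outperform the re-purged initial draft, scored identically before joining, or that draft will stand. Unfiltered reads will then be mapped. Unsupported joins or newly doubled depth will prompt read restoration or selection of an earlier round. Absent these, we will release the selected assembly.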